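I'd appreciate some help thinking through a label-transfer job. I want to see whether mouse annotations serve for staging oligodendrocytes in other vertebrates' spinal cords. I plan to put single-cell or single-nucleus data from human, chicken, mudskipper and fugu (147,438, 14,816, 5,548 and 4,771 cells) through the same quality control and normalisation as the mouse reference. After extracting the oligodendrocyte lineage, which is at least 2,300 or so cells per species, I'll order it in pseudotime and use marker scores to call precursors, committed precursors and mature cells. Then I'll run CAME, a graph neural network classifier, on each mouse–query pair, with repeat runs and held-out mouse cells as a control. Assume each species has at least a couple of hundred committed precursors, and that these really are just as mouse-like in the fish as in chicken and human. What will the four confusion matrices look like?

CAME learns from the labelled mouse cells and connects them to query cells through expression and a graph of homologous genes. Its accuracy therefore depends mainly on how distinct the stages are and how well their programmes are conserved. It accepts many-to-many homology, so duplicated fish genes can still contribute.

The thirtyfold range in dataset size might seem to put the fish at a disadvantage. For that to matter, a stage would have to be so scarce that it formed no coherent neighbourhood, or that a few errors dominated its row. With at least 2,300 lineage cells and a couple of hundred committed precursors, neither applies. A recall of 80% measured on 200 cells has a sampling uncertainty of roughly six percentage points either way, far too little to make a conserved stage disappear, and the labelled training cells are the same in every pairing.

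Your three stages do divide a continuum, so marker scores and CAME will disagree about some boundary cells. Committed precursors have two boundaries and will probably show the lowest recall, including in held-out mouse cells.

Once normalised by row, all four matrices should be strongly diagonal and broadly alike, though somewhat less clean than the mouse control. Errors will fall mostly between adjacent stages, with almost none between precursors and mature cells, and most committed precursors will be correctly labelled in mudskipper and fugu, just as in chicken and human.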